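When two processes can deliver one result, losing either may leave the measurement unchanged. That connects both things I've been reading about.

On plants defective in RNA silencing, aphids grow poorly whether or not an infecting virus carries a certain gene. Weighing them suggests that the gene does nothing. Yet with it the plants seem toxic, and without it they deter feeding. The reason for the switch is uncertain.

In nematodes, silencing one neuron type can leave odour learning intact, while silencing it along with others nearly abolishes learning. Sparing that neuron restores it. The others probably cover for it, although the selective silencing may just be weaker.

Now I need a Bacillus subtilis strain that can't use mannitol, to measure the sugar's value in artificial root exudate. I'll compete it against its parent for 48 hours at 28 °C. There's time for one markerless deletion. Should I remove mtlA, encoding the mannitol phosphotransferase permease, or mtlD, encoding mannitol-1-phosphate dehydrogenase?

Colony counts, like aphid weights, won't tell me how the outcome arose. MtlA corresponds to the single neuron, and related permeases to its possible helpers. If they admit mannitol, the mutant will keep pace and I'll dismiss a useful nutrient. Unlike the worm researchers, though, I know of a step that all those routes must pass through.

I can't assume a bypass in Bacillus, but E. coli gives me reason to check. It can grow on sorbose without its transporter genes sorAM, probably using other phosphotransferase systems, yet stops when the reductase gene sorE goes.

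I'll choose mtlD, after searching for substitutes, and follow washed cells on mannitol alone for 72 hours with parent and no-carbon controls. Trapped sugar phosphate could harm this mutant, so I'll also compare its growth in exudate with and without mannitol. If it suffers, I'll look for a dose that helps the parent and spares the mutant.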